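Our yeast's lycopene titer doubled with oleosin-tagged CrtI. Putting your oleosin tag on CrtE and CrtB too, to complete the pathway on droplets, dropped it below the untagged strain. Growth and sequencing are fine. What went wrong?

Most likely the three fusions compete for limited droplet surface or ER insertion, depleting all three enzymes. Co-anchoring doesn't always cost yield, so blot CrtI in both tagged strains. A weaker band in the triple suggests crowding, especially if enlarging droplets with oleate restores some titer.

The tag may also impair CrtE or CrtB. CrtE is my first suspect because it is a soluble enzyme that must oligomerise and uses cytosolic substrates. Tag each alone, with CrtI untagged, to separate damage from crowding. Also check phytoene by HPLC at about 286 nm in your existing strains. Low phytoene points to CrtE or CrtB, while accumulation points to lost CrtI activity.

For production, return to tagging CrtI alone, as phytoene already partitions into lipid. If you revisit the others, keep CrtE facing the cytosol, and try the opposite terminus with a flexible linker of about 15 residues, or weaker promoters if crowding is responsible. Combine only fusions that help alone, and judge the result against your tagged CrtI strain.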